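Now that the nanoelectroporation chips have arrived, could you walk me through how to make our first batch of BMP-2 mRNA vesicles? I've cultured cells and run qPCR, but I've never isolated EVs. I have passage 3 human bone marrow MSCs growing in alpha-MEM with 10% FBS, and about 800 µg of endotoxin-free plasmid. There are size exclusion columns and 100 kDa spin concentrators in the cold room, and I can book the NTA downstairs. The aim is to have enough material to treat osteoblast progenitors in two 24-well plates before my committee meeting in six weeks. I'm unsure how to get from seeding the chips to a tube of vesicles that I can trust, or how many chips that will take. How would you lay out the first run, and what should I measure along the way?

I'd pilot three plasmid chips and one mock, then scale from measured yield. At 1e9 particles per well, you need about 1e11, allowing for losses.

Seed overnight to 80% confluence, rinse, and pulse using the manufacturer's MSC settings and plasmid concentration. Collect in serum-free medium from 0 to 16 hours, then check viability and cellular BMP-2 mRNA. EV mRNA can peak around 8 hours and fall while secretion stays high, so collecting longer can dilute loaded vesicles. Your cells may differ, so collect and replace one chip's medium every 4 hours, and end future harvests once intervals add particles but few copies.

Spin at 300 g for 10 minutes and 2,000 g for 20, concentrate to the column's loading volume, and pool the early, particle-rich fractions.

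Run NTA, blot for CD63, TSG101 and calnexin (which should be absent), and quantify RNase-resistant BMP-2 mRNA. Include DNase and no-RT controls, because leftover plasmid amplifies too.

Freeze aliquots at -80°C, and dose by week three, alongside mock EVs and recombinant BMP-2, leaving time for day 7 alkaline phosphatase and a repeat.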